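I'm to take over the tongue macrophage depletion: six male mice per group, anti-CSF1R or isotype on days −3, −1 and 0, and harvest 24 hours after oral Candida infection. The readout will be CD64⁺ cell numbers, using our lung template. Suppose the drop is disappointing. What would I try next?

I'd be trusting identity labels away from where they were established, and unrelated cells may wear them here. That happens in the mouse abdominal cavity, where the "macrophage" marker CD115 also sits on apparent dendritic cells. My CD64 gate could be a mixture too, making a large loss of one lineage look like feeble depletion of another.

In fact, tongue Langerin⁺ dendritic cells are CD64-high, and they are what four days of blockade removes during acute infection. Langerin⁻ macrophage-like cells stay around control numbers, though the evidence is thin and the reason unknown.

So I'll change the readout before touching the dose. I'll include trypsin at 1 mg/ml in the digest, split CD11c⁺MHCII⁺ cells by Langerin and CD11b, and count with beads. Fewer Langerin⁺ cells than in infected isotype controls will show that the antibody worked, but won't justify calling the mice macrophage-depleted.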